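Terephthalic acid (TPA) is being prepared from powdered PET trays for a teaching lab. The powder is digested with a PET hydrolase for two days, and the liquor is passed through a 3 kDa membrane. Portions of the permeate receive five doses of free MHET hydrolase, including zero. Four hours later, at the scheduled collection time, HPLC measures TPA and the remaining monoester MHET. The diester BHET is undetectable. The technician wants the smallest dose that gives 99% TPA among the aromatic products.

Most people would plot purity against dose and take the lowest dose that passes, and here that is correct. A mass balance shows why.

Let T and M be the moles of TPA and MHET, and let N = T + M. The added enzyme turns one MHET into one TPA, so it leaves N unchanged. Only further PET breakdown could raise N.

When both enzymes share a vessel with solid PET, free helper can slow that breakdown early and repay the loss only later by relieving MHET inhibition. Purity can then rise with dose while N falls, although laboratories differ on how generally this happens. Here, the membrane removed the plastic and the PET hydrolase before dosing, so there is no depolymerization left to slow.

Every portion therefore has the same N. Since purity is P = T/N, the amount of TPA is T = NP, and ranking by purity is identical to ranking by yield. Check that N agrees across the existing chromatograms, then take the smallest dose with P of at least 0.99 at four hours.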